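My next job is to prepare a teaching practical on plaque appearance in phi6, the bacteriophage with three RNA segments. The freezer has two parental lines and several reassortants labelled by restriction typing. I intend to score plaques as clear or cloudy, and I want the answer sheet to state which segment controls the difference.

Those labels describe only a few cutting sites. Egg-grown influenza A vaccine reassortants typed that way occasionally turn out mixed, and almost all differ from their parents in amino acid sequence. I should check this phage too before blaming a segment for cloudiness.

I'll sequence all three segments from the very lysates I score, plus both parents, looking for double peaks and substitutions. I also need verified clones from separate crosses, since siblings share their founder's changes. If cloudiness follows one segment throughout, it goes on the answer sheet. Otherwise the class will simply compare stocks.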